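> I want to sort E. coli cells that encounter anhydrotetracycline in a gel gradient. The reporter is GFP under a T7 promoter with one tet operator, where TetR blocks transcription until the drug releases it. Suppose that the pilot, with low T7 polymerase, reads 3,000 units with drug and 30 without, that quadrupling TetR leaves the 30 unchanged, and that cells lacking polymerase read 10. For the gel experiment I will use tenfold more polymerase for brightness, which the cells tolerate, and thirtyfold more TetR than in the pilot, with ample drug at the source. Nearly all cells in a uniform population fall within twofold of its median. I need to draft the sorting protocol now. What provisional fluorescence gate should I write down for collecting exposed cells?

The tempting calculation is that tenfold more polymerase against thirtyfold more repressor cuts the leak threefold, so a gate near 100 would be generous. That assumes the leak comes from operators left empty at equilibrium, which more TetR would fill. But your pilot tested that. After subtracting the background of 10, the leak is 20, and quadrupling TetR should have brought the total to about 15. It stayed at 30.

Could that floor just be autofluorescence? No, because removing polymerase takes it to 10, which also argues against a host promoter supplying the extra 20. Could TetR be inactive? The hundredfold induction rules that out. So we have polymerase-dependent expression that extra repressor doesn't touch. Perhaps T7 polymerase occasionally initiates despite bound TetR, or reaches GFP from elsewhere. We needn't settle the mechanism to see that the leak should follow polymerase, with no credit for the added TetR.

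Scaling that 20 tenfold and adding the background back puts unexposed cells near 210. With your twofold spread, nearly all would lie between about 105 and 420. A gate at 100 would therefore collect almost the whole unexposed population.

Now for the bright side. Proportional scaling gives about 30,000, although expression capacity may cap it well below that. Even with no gain over the pilot, nearly all fully induced cells would exceed 1,500. Could the extra TetR soak up the drug? With ample drug that shouldn't prevent induction near the source, though it may shorten the distance over which cells respond. And since a gradient produces partly induced cells, I wouldn't put the gate far up towards the maximum and discard them.

I'm fairly confident that the baseline will rise, and less sure that it will rise exactly tenfold, so leave some margin over 420 and check it on sorting day with the final strain from a drug-free gel. Write down a provisional gate of GFP above 800 units, on the pilot's scale, with unexposed cells expected around 210.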